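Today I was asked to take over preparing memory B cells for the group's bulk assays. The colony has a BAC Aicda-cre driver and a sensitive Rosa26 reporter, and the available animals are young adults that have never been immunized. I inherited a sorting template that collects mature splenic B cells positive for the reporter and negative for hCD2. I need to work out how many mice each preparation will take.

I can't budget from that template until I know what it collects. The reporter records any past Cre activity, including a little during development. A cell marked then is still marked as a mature naive cell, so my CD93 exclusion won't help. In mice this young, those cells could be most of the tube.

Transitional T2 cells should show me how much label arrives before maturity. I'll measure their labeled fraction, b, and the mature non-germinal-center fraction, f, mouse by mouse. If labeling is stable and survival equal, b/f is roughly the developmental share. Other groups' experience is mixed, so I need my own value, repeated whenever the driver, reporter or age changes.

I also need a second sign of memory. Within the inherited gate I'll take IgM⁻IgD⁻ cells, confirming IgG or IgA. Anyone wanting IgM memory gets a separate fraction expressing CD73, CD80 or PD-L2, without marginal zone cells. I'll warn them that some real memory is discarded, and check enrichment by the fraction of mutated JH4 introns against naive and germinal center controls. That smaller yield sets how many mice I pool.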